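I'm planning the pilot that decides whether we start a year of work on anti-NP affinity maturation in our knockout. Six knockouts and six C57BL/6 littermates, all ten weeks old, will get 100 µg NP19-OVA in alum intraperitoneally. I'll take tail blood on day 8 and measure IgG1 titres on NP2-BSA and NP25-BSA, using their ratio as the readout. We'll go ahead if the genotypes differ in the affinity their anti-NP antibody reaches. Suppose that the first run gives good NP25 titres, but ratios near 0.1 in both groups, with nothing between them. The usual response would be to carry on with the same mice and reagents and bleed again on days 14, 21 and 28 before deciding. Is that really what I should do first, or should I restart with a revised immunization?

We should start with what a ratio near 0.1 means on day 8. NP25 captures antibody across a broad range of affinities, while NP2 favours high-affinity antibody. At this stage, serum IgG1 comes largely from early plasmablasts, and germinal centres have contributed little selected antibody. Good NP25 titres with low ratios are therefore what we would expect in both normal mice and mice with a serious maturation defect. Your decision concerns the affinity eventually reached, which that bleed has not tested.

Could the immunization nevertheless be wrong? A large dose of densely haptenated carrier can relax competition for antigen, but 100 µg of NP19-OVA in alum is within the ordinary range that supports maturation, and the titres would show that priming worked. A boost is unnecessary for primary maturation and would mix in memory recall. Could the NP2 coat be failing? The low ratio gives us no particular reason to think so, because it is the expected value, and the controls' later rise will test the coat directly.

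We should also ask whether the groups differ in anything besides the knockout. The characteristic anti-NP response depends on the heavy-chain haplotype of C57BL/6, so mismatched backgrounds could mislead us. Here we have littermates of the same age receiving the same antigen, with nothing pointing to a haplotype difference. Unequal antibody output is largely handled by taking a ratio of titres. Neither concern supports restarting, which would cost twelve more mice and return us to the same early stage.

So we carry on with the same mice and reagents, without boosting, and bleed on days 14, 21 and 28 before deciding. I am confident that this is the right first step and expect the control ratios to rise, although we cannot yet predict whether the knockouts will follow. Freeze serum from each bleed so that we can compare all time points side by side, without coating variation imitating a change in affinity.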